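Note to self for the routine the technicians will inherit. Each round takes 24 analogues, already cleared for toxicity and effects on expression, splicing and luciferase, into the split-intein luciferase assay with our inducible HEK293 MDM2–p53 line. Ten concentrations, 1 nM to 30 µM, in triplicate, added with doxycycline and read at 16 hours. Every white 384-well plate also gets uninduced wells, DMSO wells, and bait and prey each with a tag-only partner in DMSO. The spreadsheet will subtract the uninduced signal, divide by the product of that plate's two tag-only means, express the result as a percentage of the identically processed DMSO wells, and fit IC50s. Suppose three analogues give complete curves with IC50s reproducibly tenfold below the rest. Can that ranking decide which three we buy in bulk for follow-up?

We should look first at the product of the two tag-only means, because multiplying two small, noisy signals makes an unstable denominator. But we divide every well on a plate by that same number, including the DMSO wells. When we take the percentage of DMSO, it cancels exactly, provided it is not zero. We are left with ordinary background-subtracted percent of control, so that step cannot move an IC50 or reorder the compounds.

Next we might worry that intein splicing is irreversible, since an inhibitor cannot undo luciferase that has already formed. That would matter if we induced first and treated later. Here the compounds arrive with doxycycline, so they are present as bait and prey appear, and all act over the same 16 hours.

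Could a compound lower the light without touching the interaction? Our tag-only wells contain only DMSO and would not tell us. However, the analogues have already been cleared for toxicity and effects on expression, splicing and luciferase, which covers the main alternatives. Poor fitting is no more convincing. Ten concentrations over this range give roughly threefold steps if evenly spaced on a log scale, so a tenfold shift spans about two steps. With complete curves and reproducible values, ordinary pipetting or plate variation is an unlikely explanation.

Finally, we are measuring cellular potency, which includes permeability and stability as well as affinity. The winners need not be the tightest MDM2 binders, but getting into cells and blocking the interaction there is what we want from follow-up compounds.

We can therefore use the ranking with high confidence and buy those three.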